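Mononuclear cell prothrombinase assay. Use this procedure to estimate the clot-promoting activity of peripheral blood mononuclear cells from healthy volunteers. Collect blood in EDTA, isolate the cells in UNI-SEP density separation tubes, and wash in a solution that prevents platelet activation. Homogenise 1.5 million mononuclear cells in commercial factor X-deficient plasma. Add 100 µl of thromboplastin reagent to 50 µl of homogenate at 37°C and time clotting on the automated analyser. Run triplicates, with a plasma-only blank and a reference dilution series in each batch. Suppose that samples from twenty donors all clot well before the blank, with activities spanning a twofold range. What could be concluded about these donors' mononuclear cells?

The obvious reading is that mononuclear cells from all twenty donors contain an activity that promotes clotting despite a shortage of factor X, and that some donors' cells have twice as much as others. The blank shows that the preparation adds something, and the triplicates and reference series allow that contribution to be measured.

The difficulty is in identifying which cells supply it. Platelets are light enough to collect with mononuclear cells above the density medium, and blood contains roughly a hundred platelets for every mononuclear cell. Even if washing removed 90–99% of them, a sample of 1.5 million mononuclear cells would still contain roughly 1.5–15 million platelets. Preventing activation limits clumping but does not itself remove platelets, and homogenisation releases their contents anyway.

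That material could matter in this assay. Thromboplastin already provides abundant phospholipid, but platelets also bring procoagulant proteins, including partly activated factor V, which can make the plasma's trace of factor X more effective. Their number is neither measured nor standardised, and carryover could easily vary twofold between preparations. The plasma-only blank contains neither cell type, so it cannot distinguish between them.

To assign the activity, count the platelets in each preparation, using CD41 or CD61 staining if necessary. Deplete a portion by repeated low-speed washes, at roughly 100–200 × g, or by immunomagnetic removal, and assay it at the same mononuclear cell count. Alongside it, test the donor's platelets alone at the number originally present. Activity that survives depletion can be credited to the mononuclear cells, whereas activity that follows the platelets cannot.

As the procedure stands, the supported conclusion is that these mixed preparations shorten clotting. Neither the activity nor its twofold range can yet be attributed to the donors' mononuclear cells.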